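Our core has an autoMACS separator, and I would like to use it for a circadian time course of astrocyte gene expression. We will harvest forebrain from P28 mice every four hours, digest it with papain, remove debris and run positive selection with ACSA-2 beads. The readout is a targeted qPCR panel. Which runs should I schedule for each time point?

Schedule two separations. First label with anti-O4 beads and run a depletion program. Then take the **negative fraction**, add ACSA-2 beads and run positive selection. Automation does not change which cells bind beads, so ACSA-2 alone may give you around 60% astrocytes and one-third oligodendroglia, whose transcripts would blur your rhythms. Prior depletion should shift that to roughly 85% and 6%. Those are tentative guides for your instrument, so try both routes on one suspension and check ACSA-2 and O4 staining before starting the time course.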